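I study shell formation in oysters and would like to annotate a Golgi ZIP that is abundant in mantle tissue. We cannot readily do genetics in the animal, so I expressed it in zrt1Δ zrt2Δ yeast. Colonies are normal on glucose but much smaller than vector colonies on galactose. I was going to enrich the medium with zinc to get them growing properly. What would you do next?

Try removing zinc first. A Golgi ZIP may oversupply the cytosol even in this mutant, and worse growth with added zinc could merely reflect combined stresses. Spot both strains on galactose with and without 20 µM TPEN, which penetrates cells, and lower the dose if vector growth suffers. Your oyster strain must itself grow better. That would be consistent with zinc transport into the cytosol, because chelation should not relieve expression stress. Evidence for this pattern is limited and TPEN binds other metals, so follow up with zinc add-back and a nontransporting mutant.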